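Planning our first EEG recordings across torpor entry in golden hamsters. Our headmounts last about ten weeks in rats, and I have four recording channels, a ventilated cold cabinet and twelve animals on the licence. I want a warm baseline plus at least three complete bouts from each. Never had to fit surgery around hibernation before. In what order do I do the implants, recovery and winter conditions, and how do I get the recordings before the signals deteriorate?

Implant before the cold, then ration food to bring hibernation forward. With unlimited food, onset can take three months and outlast your headmounts. I would use this order:

- House them singly on 8 h light at about 20 °C, optionally for eight weeks, checking for testicular regression in males.
- Implant EEG and EMG electrodes and an abdominal temperature transmitter in one session. Allow 10 to 14 days for recovery, still on short days.
- Habituate them to the cable, then record a 48 h warm baseline.
- Give three full weeks at 5 °C with nesting material, food and water, aiming for 115 to 135 g. Shorter acclimation risks failed cycling.
- Clear hoards, then feed 10 g one day, 5 g the next and 3 g daily thereafter. Expect torpor around seven weeks after surgery, and three bouts in around two more.

Your licence must cover restriction in the cold, since failed arousal can kill. Agree weight and bout-length limits, and check breathing daily. Pilot two animals, as timing and the best food (chow or richer sunflower kernels) are uncertain.

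If they are too slow, or underfeeding would confound your EEG, implant animals already hibernating, after rewarming them. Those need to recover and re-enter torpor, and their baseline will be post-hibernation.

Four channels cover only two animals with EEG and EMG, so stagger the pairs three to four weeks apart. Stagger short days too, because hamsters become refractory after about five months.

Use three or four anchor screws and a counterweighted swivel tested at 5 °C. Record continuously, as plugging in provokes arousal, and allow enough resolution for the EEG to shrink greatly during cooling.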